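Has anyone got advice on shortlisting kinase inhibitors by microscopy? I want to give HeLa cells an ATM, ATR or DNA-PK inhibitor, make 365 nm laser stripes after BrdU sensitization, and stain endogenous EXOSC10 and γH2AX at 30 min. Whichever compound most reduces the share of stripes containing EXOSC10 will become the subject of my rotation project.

Most people would add just the inhibitors and irradiate, but HeLa cells keep EXOSC10 so concentrated in nucleoli that even control stripes are hard to score. Your ranking could be guesswork. An hour of 40 nM actinomycin D before irradiation moves EXOSC10 into the nucleoplasm and makes stripes more distinct. Keep it that low, because inhibiting RNA polymerase II itself reduces recruitment. Confirm against vehicle that your stripes improve without γH2AX rising, then pretreat every dish, controls included, and pick your compound under those matched conditions.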